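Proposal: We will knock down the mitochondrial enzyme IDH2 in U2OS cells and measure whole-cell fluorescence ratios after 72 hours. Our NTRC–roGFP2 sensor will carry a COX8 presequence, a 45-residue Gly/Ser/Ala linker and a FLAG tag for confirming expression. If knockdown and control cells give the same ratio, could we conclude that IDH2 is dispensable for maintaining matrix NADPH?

Review: The inference requires the probe to reach a compartment where nobody will look for it. Expressed, correctly addressed proteins can still stall in transit. In unlit leaf cells, a protein intended for the chloroplast's internal membranes can remain in its fluid, probably lacking the proton gradient needed for insertion.

A probe stalled in your cells would sample the cytosol, making an important matrix enzyme seem dispensable.

That conclusion would therefore be unsupported. With 45 linker residues, this sensor stays cytosolic despite its presequence, for unknown reasons. With 30, it reaches mitochondria and responds equally well to NADPH. Shorten the linker to 30, keeping COX8 and the linker composition. Before interpreting an unchanged ratio, show overlap with a mitochondrial marker and a response to altered matrix NADPH supply.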